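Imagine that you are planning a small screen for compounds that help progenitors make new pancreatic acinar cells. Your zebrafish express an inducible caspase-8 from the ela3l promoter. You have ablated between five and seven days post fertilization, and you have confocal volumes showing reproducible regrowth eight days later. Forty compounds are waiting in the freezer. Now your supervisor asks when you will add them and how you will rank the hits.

First, move the ablation to days seven through nine, using 5 µM AP20187. Before day seven, that beautifully fluorescent pancreas is still multiplying fast. Treat then and you keep about a twentieth of it, probably because young cells turn on the caspase too late. Your top hit might simply make those survivors divide, and the final volumes would never tell you.

So validate the later schedule before you thaw anything. Image at washout and every other day for eight days, always after 48 hours in EdU. Two to four days after washout, treated volume over age-matched control volume should be close to zero. Count reporter-labeled nuclei, and check ela3l and trypsin by qPCR. If many acinar cells carry EdU, start later still.

You should now see a pause of about four days. Add your compounds during it, and rank them against vehicle on regrowth six to eight days after washout. Include a ptf1a reporter to watch the few ela3l-negative cells left in the pancreatic head. We suspect they are the progenitors, but you would need permanent lineage tracing to say so.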